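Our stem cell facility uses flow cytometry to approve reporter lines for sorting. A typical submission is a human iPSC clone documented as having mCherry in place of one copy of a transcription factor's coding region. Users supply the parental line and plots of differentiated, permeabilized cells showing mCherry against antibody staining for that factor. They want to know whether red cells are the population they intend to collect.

The customary test is a well-filled double-positive quadrant, but a reporter retaining an in-frame native fragment can bind the antibody and fill that quadrant by itself.

1. Image stained reporter and parental cells, including at higher gain, because conventional cytometry cannot show location. Cytoplasmic staining that follows mCherry is suspicious for a nuclear factor.

2. Sequence and translate the genomic junction from the 5′ untranslated region into mCherry, because documentation can omit retained residues. Compare these with the immunogen.

3. Express any fusion in factor-negative cells and stain them to test recognition. Include plain mCherry to reveal spillover.

4. If the fusion stains, disregard the quadrant, which is circular evidence. Measure an independent lineage marker against the factor in parental cells and against mCherry in matched reporter cultures.

5. Divide double positives by factor-positive or mCherry-positive events, and separately by marker-positive events. Compare both fractions across days when expression changes, since a faithful reporter should follow. Agreement supports a match between populations only.

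Accept the original plots when the reporter lacks the epitopes and staining resembles the parental pattern.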